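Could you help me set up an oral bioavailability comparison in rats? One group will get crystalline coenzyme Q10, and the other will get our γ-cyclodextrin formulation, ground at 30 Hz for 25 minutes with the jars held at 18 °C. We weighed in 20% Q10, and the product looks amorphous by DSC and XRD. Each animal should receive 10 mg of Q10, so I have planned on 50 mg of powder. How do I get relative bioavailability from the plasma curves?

Relative bioavailability is the formulation's AUC per unit dose divided by the reference's AUC per unit dose, and you don't yet know the formulation's dose. Q10 melts near 50 °C, and collisions in a chilled jar can still heat and shear it. An amorphous appearance says nothing about how much remains intact.

Before dosing any animals, run HPLC on extracts of several fresh samples, with unground mixture alongside to show that extraction is complete. Calculate loading as intact Q10 mass over powder mass, then give each rat 10 mg divided by that loading. If a third were missing, you would need 75 mg of powder, and giving 50 mg would understate bioavailability by about a third, assuming exposure is proportional to dose.

Should content be low, extend the extraction and test washings from the jar and balls. A large unexplained deficit calls for a spray-dried or freeze-dried batch, also assayed, because extra powder brings extra carrier and any breakdown products. Q10 may tolerate your conditions, and if the assay confirms 20%, keep your 50 mg.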